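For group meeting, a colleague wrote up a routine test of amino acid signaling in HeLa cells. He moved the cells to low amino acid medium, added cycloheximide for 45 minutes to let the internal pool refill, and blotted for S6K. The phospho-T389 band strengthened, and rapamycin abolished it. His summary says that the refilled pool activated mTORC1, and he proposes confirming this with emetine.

The blot supports mTORC1 activation, but it leaves the cause open. During those 45 minutes, the cells also stopped making NPRL2, which GATOR1 needs to hold mTORC1 down when amino acids are scarce. If it halves every 15 minutes or so, as the overexpressed, tagged form does, only about an eighth would remain. The native protein may be steadier, and the effect of its loss here is unproven, but neither control excludes it. Rapamycin removes the signal whatever the trigger, and emetine halts protein replacement too.

I recommend replacing the emetine run with refeeding. Give the HeLa cells 50 minutes in amino acid-free medium with dialyzed serum. Return amino acids, glutamine included, to their usual concentrations from a warm, neutral stock, without altering serum or glucose. Harvest at 10 minutes and compare phospho-T389 over total S6K against starved dishes given a mock addition.

The existing figure should be labeled as a response to translation inhibition. Any stronger claim needs a time course showing that amino acids and phosphorylation increase while NPRL2 is still intact.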